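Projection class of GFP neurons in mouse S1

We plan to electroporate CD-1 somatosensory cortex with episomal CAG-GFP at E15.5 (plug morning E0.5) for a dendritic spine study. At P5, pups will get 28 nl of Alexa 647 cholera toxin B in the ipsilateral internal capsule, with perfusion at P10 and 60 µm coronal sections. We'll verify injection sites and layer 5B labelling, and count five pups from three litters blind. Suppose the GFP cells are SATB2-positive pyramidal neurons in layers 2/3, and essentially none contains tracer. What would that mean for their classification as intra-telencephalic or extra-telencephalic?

An absent retrograde label is only informative if the relevant axons could have taken it up, so timing comes first. By P5, extra-telencephalic axons from S1 have already passed through the internal capsule, and five days is ample for transport while being short enough for CTB to persist in the soma. Later pruning wouldn't hide them either, since a cell that took up tracer at P5 should retain it after losing that branch. Nor is there good reason to expect layer 2/3 cells to send a new axon down the capsule afterwards.

A 28 nl injection could miss some of the S1 fibres, but you are verifying the site and layer 5B labelling. Labelled 5B neurons beneath the GFP field show that the deposit reached the output of that piece of cortex. Spread into neighbouring striatum would tend to add labelled intra-telencephalic cells, so it cannot explain a negative result.

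The episomal plasmid does dilute as progenitors keep dividing, which restricts bright GFP largely to neurons born soon after electroporation. Those neurons are postmitotic and retain it well beyond P10. At E15.5, that selects the upper-layer cohort, generated after most layer 5B and layer 6 output neurons, exactly as your laminar positions indicate. SATB2 alone would be weaker evidence, because some developing deep-layer projection neurons express it too, but here it agrees with birthdate, position and tracing.

I would classify the GFP cells as layer 2/3 intra-telencephalic neurons, with high confidence. The result is the expected one, and five pups from three litters counted blind are adequate for an essentially all-or-none distinction. It doesn't establish that each cell crosses the corpus callosum, but the class includes neurons with only ipsilateral cortical targets, so that isn't required. You can use that designation for the spine study and proceed with the design as written.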